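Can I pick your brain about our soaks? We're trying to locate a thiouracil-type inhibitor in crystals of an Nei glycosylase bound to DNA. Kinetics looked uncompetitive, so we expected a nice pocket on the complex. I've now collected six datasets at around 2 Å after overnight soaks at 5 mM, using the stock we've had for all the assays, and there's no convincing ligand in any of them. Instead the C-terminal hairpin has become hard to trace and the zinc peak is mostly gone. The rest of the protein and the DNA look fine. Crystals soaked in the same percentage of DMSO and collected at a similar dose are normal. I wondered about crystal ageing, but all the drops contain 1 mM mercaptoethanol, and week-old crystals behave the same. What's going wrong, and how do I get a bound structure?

Your stock has probably partly oxidised to the disulfide, which is attacking the zinc finger cysteines, releasing zinc and disordering the hairpin. Thiouracils can oxidise in DMSO, and your controls argue against solvent, radiation and ageing. The mercaptoethanol is little protection, since even equimolar thiol may only slow zinc loss, and your 1 mM soon evaporates or oxidises. Direct zinc chelation is the less likely alternative.

Check the stock by LC-MS for twice the parent mass minus two. Then assay old stock and compound freshly dissolved without DMSO, with and without pretreatment with a fivefold excess of TCEP. Follow zinc release in parallel with the indicator PAR at 500 nm in EDTA-free buffer, comparing rates because endpoints hide partial protection. Do this before collecting more data, because your kinetics used the same stock and irreversible inactivation can look uncompetitive.

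If reduced compound still inhibits, repeat the kinetics and soak with fresh solid and neutralised TCEP in fivefold excess, if the crystals tolerate it. Try 1 to 5 mM compound for 15 minutes, two hours and overnight, keep it in the cryoprotectant, and include a TCEP-only crystal. Monitor the zinc anomalous peak, as continued loss despite excess TCEP would point to chelation. If the finger survives but the ligand is absent, co-crystallise.

If TCEP abolishes inhibition, there may be no pocket to find. Look for adducts by non-reducing intact protein MS, and try soaks of a few minutes with 0.1 to 0.5 mM old stock to catch one on a finger cysteine before the hairpin unravels.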